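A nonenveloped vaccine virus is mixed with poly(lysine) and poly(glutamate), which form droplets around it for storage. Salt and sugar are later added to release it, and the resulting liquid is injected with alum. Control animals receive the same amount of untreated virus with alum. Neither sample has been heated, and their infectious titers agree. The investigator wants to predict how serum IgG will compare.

First, follow the polypeptides into the syringe, because release does not remove them. Infectivity requires usable receptor-binding sites, whereas the IgG response depends on exposed epitopes and adjuvant action. Charged chains could cover those epitopes or occupy alum while sparing receptor binding. Equal infectivity therefore cannot imply equal IgG. Define R as the geometric mean IgG titer for released virus divided by that for untreated virus, and predict R below one, despite the adjuvant reputation of polycations. Support is thin and these mechanisms are unproven, so estimate R and its confidence interval in a dose-matched pilot.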